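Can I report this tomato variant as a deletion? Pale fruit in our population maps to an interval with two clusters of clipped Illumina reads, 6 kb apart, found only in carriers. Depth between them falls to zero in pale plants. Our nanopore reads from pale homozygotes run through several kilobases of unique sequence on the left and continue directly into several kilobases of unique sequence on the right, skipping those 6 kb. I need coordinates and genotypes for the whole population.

Best answer: Yes, call the deletion. Clipping can mislead when carriers have DNA that is missing from the reference, because those reads may settle on a similar repeat at an undisturbed site. Your nanopore reads already cross the whole allele from one unique flank to the other. They contain no extra sequence and account for both clusters, so you can proceed in the ordinary way.

1. Call the deletion from the long reads, then refine its ends with the split Illumina reads. If a few identical bases at the two ends make the exact position ambiguous, left-align the call and record that microhomology.

2. Write a VCF record giving the chromosome, start, end and length, and state which assembly version you used.

3. Genotype the population against the existing reference. Relative to the flanks, expect roughly full depth inside the segment in noncarriers, half in heterozygotes and almost none in deletion homozygotes. Combine this with counts of reads crossing the deletion junction and the two normal boundaries. Leave poorly covered plants uncalled.

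4. For plants without adequate sequence data, use a three-primer PCR, with one primer in each flank and one inside the deleted segment. Design two short products that separate on a gel, and run known plants of all three genotypes as controls.

5. Add deletion genotype to your association model, coded to suit the trait's inheritance, and see whether any signal remains in the interval.

6. List the exons and likely regulatory elements within the segment. If you want to say that the loss is evolutionarily derived, check that wild relatives retain the sequence.

You can then report a 6 kb deletion relative to the reference, associated with pale fruit, with both breakpoints drawn. Showing that it causes the colour change will take a functional test, such as complementation.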